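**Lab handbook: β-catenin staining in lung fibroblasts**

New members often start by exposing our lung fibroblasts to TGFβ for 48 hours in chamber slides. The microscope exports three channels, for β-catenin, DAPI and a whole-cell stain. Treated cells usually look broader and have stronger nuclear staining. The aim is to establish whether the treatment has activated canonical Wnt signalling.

Judge the nucleus against its own cytoplasm. TGFβ can boost β-catenin cell-wide, including the dephosphorylated "active" pool, with no gain in Wnt transcription.

1. Run vehicle, secondary-only, APC siRNA and non-targeting controls. APC knockdown shows what real activation looks like.
2. Mask nuclei and whole cells, then subtract one from the other to obtain cytoplasm.
3. Subtract each compartment's secondary-only background from its mean, because background drags ratios towards one.
4. **Divide corrected nuclear by corrected cytoplasmic intensity in every cell.** This is the decisive step, as it cancels proportional brightening.
5. Pair each experiment's treatment summary with its vehicle, since experiments are the replicates. Show both intensities too.
6. Recheck broadened cells using a perinuclear ring, because spreading can alter cytoplasmic readings.
7. Count the result as supporting activation only if nuclear intensity and ratio both climb. Expect that with APC knockdown, whereas TGFβ may brighten nuclei yet slightly lower the ratio.
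8. Test AXIN2 expression in matched serum, because results elsewhere are mixed and our cells may differ.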